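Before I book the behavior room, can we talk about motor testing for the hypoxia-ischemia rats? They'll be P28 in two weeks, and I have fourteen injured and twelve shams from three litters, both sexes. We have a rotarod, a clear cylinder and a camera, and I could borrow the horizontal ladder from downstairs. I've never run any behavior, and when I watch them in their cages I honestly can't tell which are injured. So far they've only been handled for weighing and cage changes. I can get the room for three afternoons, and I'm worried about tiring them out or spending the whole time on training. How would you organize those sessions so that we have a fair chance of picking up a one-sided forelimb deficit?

I'd make the cylinder your primary test and borrow the ladder, since both compare sides with little training. Skip the rotarod, which mostly measures overall coordination. It's usual for these rats to look normal in their cages.

Handle them for a few minutes daily during the preceding week, and practice filming. Allow 30 minutes to settle each afternoon.

1. On the first afternoon, film each rat in the cylinder for five minutes in dim light, with a mirror behind. Don't habituate them to it, because novelty drives rearing. Follow with two or three practice crossings on evenly spaced rungs toward the home cage.
2. On the second, film five crossings on irregular rungs, about 1 to 3 cm apart, from slightly below. A minute or two between runs is enough rest.
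3. Use the third for a new rung pattern and to repeat the cylinder for rats with fewer than about 20 wall contacts.

At ten minutes per rat, allow about five hours for the first session. Mix the groups in testing order, and clean between animals.

Score blind, calculating each forepaw's share of wall contacts and slips per step, and account for sex and litter. Expect the deficit opposite the ligated carotid. Injury varies widely in this model, so collect brains to compare scores with tissue loss.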